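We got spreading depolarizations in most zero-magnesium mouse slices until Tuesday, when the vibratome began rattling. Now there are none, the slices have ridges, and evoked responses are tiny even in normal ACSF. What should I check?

The vibratome is almost certainly damaging your slices. Ridges suggest blade chatter, and tiny responses in normal ACSF point to too little healthy tissue to support a spreading depolarization. Leave the zero-magnesium protocol alone for now.

The likeliest fault is a loose or badly seated blade or holder. Clean off salt and glue, fit a new blade, check its angle and tighten the clamp. Then make sure the specimen plate and buffer tray lock firmly. Running the machine briefly without the tray helps locate the noise.

Next, measure vertical blade deflection if your model allows it, aiming for under about 1 µm. If it won't calibrate or still rattles, suspect a bent holder or worn drive, book a service and borrow another slicer.

Before using another mouse, cut some 2 to 4% agarose and look for ridges under angled light. Once it cuts smoothly, return to your old settings, or try 0.05 to 0.1 mm/s at 1 mm amplitude. Confirm that evoked responses are back to their usual size before removing magnesium.

If smooth slices still respond poorly, cut one hemisphere on yours and one on a borrowed machine, using the same solutions. If both are poor, remake the solutions and check carbogen, pH, osmolarity and the stimulating electrode.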